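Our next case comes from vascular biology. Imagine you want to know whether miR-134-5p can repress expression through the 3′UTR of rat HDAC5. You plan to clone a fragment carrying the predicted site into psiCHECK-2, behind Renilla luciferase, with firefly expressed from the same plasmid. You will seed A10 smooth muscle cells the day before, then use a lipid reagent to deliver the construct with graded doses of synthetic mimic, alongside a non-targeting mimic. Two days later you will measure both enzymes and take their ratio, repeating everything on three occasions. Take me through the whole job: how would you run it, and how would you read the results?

Your ratio reports the relative amounts of two active enzymes, so it falls if Renilla drops or firefly rises. Sharing a plasmid largely cancels differences in delivery and cell number, but the transcripts have different promoters and sequences.

The mimic could therefore lower the ratio without touching your insert, through a site in Renilla or an unequal effect on the promoters. A non-targeting mimic has a different seed and would miss this. However, a given seven-base match occurs by chance in only roughly 6% of kilobase stretches, and coding sites are usually weak. An artefact big enough to imitate a 30% drop is unlikely, and easily checked: search both luciferase transcripts for seed matches, and run empty vector and a construct with three or four seed-pairing bases mutated. If the site does nothing, wild type and mutant will respond alike.

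Poor delivery into A10 cells could also hide repression. A reporter with a perfectly complementary site should be strongly silenced, which would settle that.

Clone a few hundred bases around the site between XhoI and NotI, in the sense orientation, and sequence the constructs. Seed 24-well plates for about 70% confluence. Transfect triplicate wells with roughly 100 ng plasmid and 0, 3, 10 or 30 nM mimic, topping up to constant RNA with the non-targeting mimic. At 48 hours, lyse, read firefly and then Renilla, and subtract untransfected background. Normalise each construct's ratio to its own non-targeting control on each occasion, and inspect the raw firefly values too.

The assay should answer your question. A functional site would typically give a dose-dependent fall of roughly 20–50%, lost in the mutant and absent with empty vector. That shows miR-134-5p can repress through this 3′UTR site. Equal falls across constructs indicate a vector or cellular effect, while flat ratios with a working positive control mean no detectable repression. Regulation of endogenous HDAC5 would need its own protein measurement.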